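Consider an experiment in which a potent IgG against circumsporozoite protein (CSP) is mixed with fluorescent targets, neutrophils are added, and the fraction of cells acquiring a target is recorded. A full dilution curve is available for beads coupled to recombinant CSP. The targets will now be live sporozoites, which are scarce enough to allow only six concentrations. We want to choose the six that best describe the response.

Uptake occurs when target-bound IgG clusters enough Fc receptors. The concentration required therefore depends on the target as well as the antibody, and a bead threshold need not apply to parasites. Dense, repetitive native CSP may capture and present IgG better than coupled protein, although that explanation is unproven.

Next, count the supply. At 150 kDa, IgG at 1 ng/mL provides about 4 × 10⁶ molecules per µL, so:

IgG per parasite ≈ 4 × 10⁶ × concentration (ng/mL) × volume (µL) ÷ parasite count.

For 10,000 parasites in 50 µL, 5 ng/mL supplies about 100,000 molecules each. Supply alone does not guarantee uptake, but a few ng/mL can work well on sporozoites even when beads need around 1 µg/mL. Bead doses thus probably overshoot, and may also kill directly. At 0.04 ng/mL, only 800 molecules are available each, so depletion can matter and volume and count must stay fixed.

It follows that we should begin near the bead floor and descend three to four logs: 125, 25, 5, 1, 0.2 and 0.04 ng/mL. The midpoint remains unknown. Move downward if all doses give similarly high uptake over antibody-free controls, or upward, checking viability, if no plateau appears.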